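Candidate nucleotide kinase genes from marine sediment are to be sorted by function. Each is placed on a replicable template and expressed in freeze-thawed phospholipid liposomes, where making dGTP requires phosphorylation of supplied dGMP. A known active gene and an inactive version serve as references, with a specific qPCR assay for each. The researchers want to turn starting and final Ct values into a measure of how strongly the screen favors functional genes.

Begin with the signal. If qPCR multiplies DNA by E per cycle, N copies reach a fixed threshold when N × E^Ct equals a constant. Amplification during incubation is therefore

A = E^(Ct_start − Ct_end).

Each genotype's abundance is multiplied by its own A, so their ratio changes by

S = A_active/A_inactive.

Now consider what sets A. Replication draws on nucleotide made locally, minus what escapes, plus what arrives. An inactive population alone has no donors. Beside producers it may have many, because charge does not guarantee retention. Calculating S from separate tubes thus omits the incoming supply and can greatly overstate selection. Single-template loading does nothing to remove that supply.

The procedure follows from this balance.

1. Reduce exchange by packing the bilayer more tightly. Begin with DOPC/DOPE/DOPG/18:1 cardiolipin/cholesterol at 35/25.2/8.4/1.4/30 mol%.

2. Isolate the contribution from neighbors. Encapsulate the references separately and combine them 1:1 only after the final thaw, so that co-encapsulation cannot explain the result. Incubate each alone too, with DNase outside every sample.

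3. Compute A_inactive(mixed)/A_inactive(alone). A value reproducibly above one indicates cross-feeding. Compute S from the mixture only.

4. Replicate with and without cholesterol, and take the membrane with the highest S that still yields enough active DNA. If substantial feeding persists, consider sequestering or diluting escaped nucleotide and measure again.

5. Restore the chance of shared compartments by premixing the reference templates. If S falls, reduce the DNA concentration before loading the sediment genes.

6. Allow several rounds, since n rounds multiply the active-to-inactive ratio by approximately S^n.

This reasoning infers leakage from replication without observing it directly. Cholesterol suppresses feeding incompletely, and support for 30% is limited, so step 4 is what justifies the choice for this screen.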